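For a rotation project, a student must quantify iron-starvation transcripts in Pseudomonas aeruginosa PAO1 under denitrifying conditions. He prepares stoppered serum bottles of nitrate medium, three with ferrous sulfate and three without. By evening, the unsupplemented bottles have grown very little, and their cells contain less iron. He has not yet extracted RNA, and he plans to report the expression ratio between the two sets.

**1. Do his observations establish a starvation response?**

They show only that growth requires iron. Without added iron, nitrate-respiring cells nearly arrest while scarcely inducing PrrF or pvdS. One unproven explanation is that this respiration demands so much iron that deprived cells cannot respond.

**2. Which comparison should he make?**

He should compare replete medium with and without calprotectin, an Fe(II)-binding protein that permits growth and can raise both transcripts dozens of times over. Both sets need 10 mM nitrate, 5 µM Fe(II), trace metals and 1 mM calcium. He should add 10 µM heterodimer or equal buffer, inoculate replete cells at OD600 0.05, and collect RNA after about 8 anaerobic hours at 37°C.

**3. How will he know that it worked?**

Success varies between labs, so he must see PrrF, feoB and phuR rise while viable counts increase. If they do not, he should pilot 0, 10 and 20 µM. Pyoverdine is an unreliable guide without oxygen. He should also follow znuA and mntH2, because some changes may reflect other bound metals.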